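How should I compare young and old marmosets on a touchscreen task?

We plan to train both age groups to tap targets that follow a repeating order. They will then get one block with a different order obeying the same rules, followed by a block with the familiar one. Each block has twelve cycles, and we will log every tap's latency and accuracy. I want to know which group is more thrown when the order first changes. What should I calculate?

Best answer: The usual score is transfer-block latency minus the average of the neighbouring blocks, but any recovery during transfer makes it understate the initial cost. A faster-adapting group could then look less disrupted.

In young adult humans, anticipatory gaze can start shifting within about two or three cycles of a switch, and back again as quickly. For marmosets that is only a risk, so keep the usual score and check.

Plot each group's median correct latency by cycle for the last training, transfer and return blocks. In each, subtract the last two cycles from the first two. Subtract the training difference from the other two differences to allow for drift.

If early taps are meaningfully slower, try scoring initial cost as the first two transfer cycles minus the last training block's first two. This score is unvalidated and noisy, so check split-half reliability. Drop still-recovering return cycles from any baseline.

With clear early slowing, report both scores and whether the age comparison changes. With curves too noisy to judge, keep the usual score and note that it may understate initial cost.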